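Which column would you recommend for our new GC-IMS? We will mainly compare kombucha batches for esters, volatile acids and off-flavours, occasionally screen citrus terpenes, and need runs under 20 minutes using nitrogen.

I would choose a polar wax capillary, 15 m by 0.53 mm with a film of 0.5 to 1 µm. Volatile acids tail badly on nonpolar phases, while wax gives them better shapes and moves the large acetic acid peak well away from your esters. It also handles citrus monoterpenes well enough for screening.

Start at 60 °C with nitrogen at 2 mL/min for two minutes, ramping to about 100 mL/min by ten minutes and holding, within your instrument's limits. The acids elute last, so try 80 °C if they overrun. Before ordering, ask the supplier to run your kombucha spiked with butyric and isovaleric acids, as those will test the 20 minute limit, especially on an isothermal instrument.

A 30 m wax column is better if separating early peaks matters more than speed. Choose a 15 m low-polarity column, such as a 5% phenyl phase, if terpenes become the main job or you can measure the acids separately. On that phase, ethyl acetate and diacetyl can overlap acetic acid and be mistaken for it. Some setups resolve them, so check with separate standards of all three. Acetic acid concentrations are better obtained by HPLC or an enzymatic kit anyway.

Fit oxygen and moisture traps, since oxygen damages wax and water alters the IMS response. For first runs, dilute the kombucha fivefold to limit ethanol overload and incubate 1 mL for ten minutes at 40 °C. Keep waiting vials cold so they do not carry on fermenting.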